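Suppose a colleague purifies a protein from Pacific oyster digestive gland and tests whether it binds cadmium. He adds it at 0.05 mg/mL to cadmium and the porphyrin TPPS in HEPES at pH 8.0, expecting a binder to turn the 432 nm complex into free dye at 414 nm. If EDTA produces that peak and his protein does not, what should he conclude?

Binding remains an open question. EDTA shows that the reagent responds to a small chelator, but protein samples can move its absorption maximum, so liberated dye may go unseen. Protein sticking to the dye is the likely reason, though the shift itself is only thinly documented.

I would rerun the sample in 0.1% SDS, 2 µM TPPS, 6 µM cadmium sulfate and 50 mM HEPES–NaOH, pH 8.0, all final. Less SDS can be less effective against the shift. He should record 400–450 nm and compare 414 nm with water and 0.1 mg/mL lysozyme controls.

Before believing another negative, he needs four spectra of 2 µM TPPS without cadmium: alone, with protein, with SDS, and with both. These show whether protein alters the peak's height or position and whether SDS repairs it. In SDS, the cadmium–dye blank must also remain at 432 nm, and EDTA must still respond.

Even then, detergent may have destroyed the metal site. He should record today's result as inconclusive and use isothermal titration calorimetry, free of dye and SDS, if the checks fail or before publishing either answer.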